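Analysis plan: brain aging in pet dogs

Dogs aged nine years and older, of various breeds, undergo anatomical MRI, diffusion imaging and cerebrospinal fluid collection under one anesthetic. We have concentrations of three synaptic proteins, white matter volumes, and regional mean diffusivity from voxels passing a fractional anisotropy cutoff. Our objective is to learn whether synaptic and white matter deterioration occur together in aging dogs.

A quick regression could mistake ventricular enlargement for linked deterioration. Bigger ventricles may dilute proteins and raise measured diffusivity, even after the cutoff and adjustment for white matter volume.

We will therefore derive V, the standardized residual of ventricular volume regressed on cranial cavity volume. Every protein–region model will run with and without V in the same dogs, and both estimates will appear with confidence intervals. Only persisting associations will be described as independent of ventricular size. Marked shrinkage will leave the interpretation open, because enlargement also accompanies true atrophy and the mechanism remains unconfirmed.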